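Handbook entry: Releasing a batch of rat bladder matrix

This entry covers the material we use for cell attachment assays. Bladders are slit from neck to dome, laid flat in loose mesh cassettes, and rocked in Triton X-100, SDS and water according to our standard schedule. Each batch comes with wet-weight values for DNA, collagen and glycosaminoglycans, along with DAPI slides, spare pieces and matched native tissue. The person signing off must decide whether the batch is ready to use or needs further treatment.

These readings reflect what is left after detergent diffuses into both faces of a sheet and the bath changes carry debris away. They would need a different interpretation if a whole bladder had been pumped full through its ureters with only the urethra for an exit. In that arrangement, high DNA and a thin, depleted wall point to poor drainage, and the remedy is to cut off the apex. Our tissue is slit flat and has no cavity to fill. Read the results at face value and follow the ordinary release procedure.

1. Confirm that the times and bath changes were logged, because a missed change reduces extraction.
2. Weigh a spare piece, dry it to constant mass, and calculate the fraction that was water. Do the same for native tissue, since processing alters hydration.
3. Convert each result using dry content = wet content / (1 − water fraction). The accepted DNA ceiling of 50 ng/mg applies to dry tissue, so wet values make a batch look cleaner than it is.
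4. Inspect the DAPI slides across the full wall. The middle is the last place that detergent reaches, and it should show no nuclear material.
5. Compare collagen, glycosaminoglycans and thickness with native tissue. Large losses here suggest that the chemical treatment was too harsh.
6. If nuclei remain, lengthen the detergent step a little on spare pieces and reassay. Adopt the shortest SDS exposure that clears them, because prolonged treatment can damage matrix.
7. If nuclei are gone but DNA is above the ceiling, apply nuclease, wash and measure again. Fragments can persist after the nuclei have disappeared.
8. After the final rinse, test an extract for cytotoxicity, since leftover SDS would spoil an attachment assay.

Sign off the batch once it passes these checks. The cassettes and rocker need no modification.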